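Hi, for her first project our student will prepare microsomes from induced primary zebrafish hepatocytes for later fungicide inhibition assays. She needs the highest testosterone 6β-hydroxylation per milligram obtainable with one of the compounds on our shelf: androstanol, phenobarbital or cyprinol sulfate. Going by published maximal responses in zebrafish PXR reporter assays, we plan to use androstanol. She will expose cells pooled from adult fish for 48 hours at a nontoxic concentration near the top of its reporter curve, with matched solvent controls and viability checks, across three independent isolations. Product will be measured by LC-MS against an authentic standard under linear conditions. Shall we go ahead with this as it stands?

Your solvent controls, viability checks and independent isolations should show reliably whether androstanol induces activity, and LC-MS under linear conditions takes care of product identity and rate. Residual inducer could inhibit the enzyme, but washing the cells and isolating microsomes should remove much of it. The harder question is whether the best reporter agonist will be the best of your three inducers.

Zebrafish PXR reporter assays generally use the receptor, or just its ligand-binding domain, in a mammalian cell line with little drug metabolism. Their ranking carries over only if each compound reaches the receptor and persists similarly in your cells. Primary hepatocytes, however, are specialized for clearing steroids. Androstanol has a free hydroxyl group available for glucuronidation or sulfation, so a concentration that saturates a reporter could fall well below the effective range long before 48 hours. I don't know its half-life in your cultures, but nothing in the plan establishes that it lasts.

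The other compounds could shift differently. Phenobarbital is metabolized slowly and used at much higher concentrations, so even a weaker agonist could produce more enzyme through sustained exposure. Cyprinol sulfate is a charged, native bile salt whose entry and export depend on transporters that hepatocytes and reporter lines express very differently. Reporter output also need not track accumulation of the native enzymes that hydroxylate testosterone. Comparing androstanol with solvent alone would reveal none of this, since she could see convincing induction and still have chosen the poorest option.

There is therefore a real risk that the reporter ranking picks the wrong compound, and I would not commit to androstanol yet. Have her split the first isolation among all three at nontoxic concentrations, with matched solvent controls and fresh dosing medium at least daily. Then use whichever gives the highest 6β-hydroxylation per milligram of microsomal protein for the main preparations.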